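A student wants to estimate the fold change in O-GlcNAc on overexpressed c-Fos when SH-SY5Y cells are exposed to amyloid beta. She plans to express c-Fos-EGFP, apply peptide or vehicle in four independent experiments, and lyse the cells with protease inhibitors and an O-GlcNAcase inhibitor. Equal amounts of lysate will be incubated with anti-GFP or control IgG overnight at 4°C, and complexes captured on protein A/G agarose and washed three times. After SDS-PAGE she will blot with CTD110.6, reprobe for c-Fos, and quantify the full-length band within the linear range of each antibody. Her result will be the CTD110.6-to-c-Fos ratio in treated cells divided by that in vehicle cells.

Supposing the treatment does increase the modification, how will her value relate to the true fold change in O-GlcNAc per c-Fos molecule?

Her value should approximate the true fold change in O-GlcNAc per c-Fos molecule, within the usual scatter of quantitative blots.

The CTD110.6 signal reports the modification in the full-length band, and the c-Fos signal reports how much protein that band contains. Dividing one by the other corrects for differences in expression, stability and recovery, so a treatment that simply makes c-Fos accumulate will not look like increased modification. With both antibodies in their linear ranges, their different sensitivities cancel when she divides treated by vehicle. The O-GlcNAcase inhibitor preserves the sugar during the overnight incubation, and the control IgG reveals material that comes down nonspecifically.

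Because the band is a fusion protein, one might wonder whether some signal comes from EGFP. A constant contribution from the tag would pull the ratio toward one. For example, if it supplied half the vehicle signal, a true doubling would read as 1.5-fold. That requires the tag to rival c-Fos as a source of signal, however, which is unlikely. O-GlcNAc transferase favors flexible, disordered regions, which c-Fos has in abundance, whereas EGFP is a compact barrel and a poor substrate. There is also no particular reason for CTD110.6 to bind unmodified EGFP.

She can calculate the ratio in each of the four experiments and report the geometric mean, with its confidence interval, as her estimate for the overexpressed protein.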